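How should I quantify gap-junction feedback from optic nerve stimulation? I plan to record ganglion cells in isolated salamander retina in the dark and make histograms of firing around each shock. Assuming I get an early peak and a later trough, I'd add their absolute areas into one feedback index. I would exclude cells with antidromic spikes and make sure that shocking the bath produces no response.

Record the same cells before and during 100 µM meclofenamic acid, and measure the peak and trough separately. This gap-junction blocker eliminates the trough in most cells but spares the peak, so your combined index risks giving coupling too much credit. Part of the peak might be a shock-induced shift in the cell's own excitability, although that remains a hypothesis. Your exclusion rule and bath control cannot establish a circuit origin.

Use cells with resting rates above 1 Hz and take the preceding 320 ms as baseline. When the trough alone is lost, coupling by itself is an unlikely account of the peak. Check that the cells are uncoupled and apply glutamate blockers before describing it as intrinsic. When both are lost, consider coupling for both, provided resting activity and antidromic spikes survive. Keep your antidromic cells for that check. When the trough stays, verify the block independently.

Run a separate comparison with 100 µM picrotoxin plus 1 µM strychnine to test dependence on inhibition. Then replace your single index with two measurements, each reported with its own drug sensitivity.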